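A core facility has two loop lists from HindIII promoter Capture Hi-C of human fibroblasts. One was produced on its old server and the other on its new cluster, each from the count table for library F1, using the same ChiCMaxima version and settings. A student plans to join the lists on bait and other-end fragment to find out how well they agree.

**1. How do such lists arise, and when does exact matching mislead?**

A caller finds peaks in a sparse sample of ligation products. Independent libraries sample different molecules, so shared loops often shift by several fragments. Exact agreement then ranges from below 10% for ChiCMaxima to roughly 50% for GOTHiC, without ranking their quality. Such replicates need a tolerance chosen from nearest-call distances, typically 20 kb, which sacrifices single-enhancer resolution. Labs report mixed results, so that choice needs checking against bait profiles.

**2. Does that reasoning apply here?**

It does not. Both lists come from library F1's count table, so no new sampling separates them. The same local-maximum calculation should select the same fragments, and the student's exact join is right.

**3. How should the student proceed?**

The student should join on both identifiers, divide the shared count by each list's length, and expect complete agreement. Any mismatch calls for inspecting dependencies, annotation files and logs. Accepting nearby matches could conceal a coordinate error.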